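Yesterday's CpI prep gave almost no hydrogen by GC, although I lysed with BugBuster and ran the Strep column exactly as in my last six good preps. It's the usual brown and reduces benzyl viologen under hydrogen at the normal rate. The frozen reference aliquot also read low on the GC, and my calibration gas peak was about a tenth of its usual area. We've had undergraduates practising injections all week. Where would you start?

I'd start by replacing the GC inlet septum. Your calibration gas reads low with no enzyme involved, so the fault is in the measurement, and a week of practice injections could easily have cored the septum. The prep is very probably fine, since normal benzyl viologen reduction under hydrogen shows that the active site works. Keep it sealed and anaerobic, frozen in aliquots if the repair will take more than a day.

Cool the inlet and switch off the detector filament, if it's a TCD, before interrupting the carrier. Fit the new septum without overtightening, and check the liner for rubber crumbs. Once the flow is restored and the baseline has settled, inject calibration gas three times. Areas at their usual value and within about 5% of each other mean you've fixed it.

The next suspect is the syringe, which may have a plugged needle, a worn plunger seal or a loose valve. Trying an unused gastight syringe takes only minutes, so do that before cooling the inlet. You can also push air through the old one into water to check for a blockage, then stick the needle into a stopper and press the plunger to see whether it holds pressure.

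If neither helps, compare the method with your last good run. Shifted retention times suggest a remaining leak or altered flow, while normal timing with a reproducible tenfold drop suggests a changed split ratio, detector range or injection volume. Confirm that the carrier is still argon or nitrogen, because helium gives very little hydrogen response on a TCD. Draw fresh standard from the cylinder too, in case yours came from a much-punctured vial.

Once the standard is back, recalibrate and run fresh assays of the reference and new prep together. Don't rescale yesterday's numbers, because leaks vary between injections. It's worth giving the undergraduates their own syringe and changing the septum after their sessions.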